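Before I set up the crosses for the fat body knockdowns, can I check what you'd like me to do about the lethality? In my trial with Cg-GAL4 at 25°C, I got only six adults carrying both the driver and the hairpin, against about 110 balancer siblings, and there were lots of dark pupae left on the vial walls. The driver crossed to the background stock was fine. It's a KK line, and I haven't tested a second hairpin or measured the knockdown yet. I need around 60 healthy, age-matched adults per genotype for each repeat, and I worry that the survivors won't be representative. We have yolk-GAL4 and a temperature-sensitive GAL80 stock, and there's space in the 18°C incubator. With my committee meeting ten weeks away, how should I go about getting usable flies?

Restrict knockdown to adults, since those escapers won't be representative. I'd cross to yolk-GAL4 now, which gives five-day-old experimental females in under three weeks. Start six vials of ten virgins per genotype, including driver crossed to background, and flip them for repeats.

As a backup, or if you need males, combine GAL80ts with Cg-GAL4. Rear at 18°C, then shift adults, controls included, to 29°C for five to seven days. With stock building, that could take most of your ten weeks.

Order an independent, non-KK hairpin today. Some KK lines carry a 40D insertion that misexpresses tiptop and can itself kill pupae, so check yours by PCR and include the 40D-UAS control if it's positive. Measure knockdown by qPCR on the first females' abdominal carcasses, with ovaries removed.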